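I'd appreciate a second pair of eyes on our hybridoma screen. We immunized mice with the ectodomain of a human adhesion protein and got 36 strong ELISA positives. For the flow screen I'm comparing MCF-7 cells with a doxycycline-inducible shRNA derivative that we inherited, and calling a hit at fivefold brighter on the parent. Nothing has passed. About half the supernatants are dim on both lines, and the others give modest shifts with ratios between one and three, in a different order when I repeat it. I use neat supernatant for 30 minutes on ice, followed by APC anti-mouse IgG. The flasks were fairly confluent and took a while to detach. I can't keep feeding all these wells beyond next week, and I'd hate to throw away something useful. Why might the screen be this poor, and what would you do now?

My best bet is that prolonged detachment, if you used trypsin, stripped the antigen. Harvest subconfluent cells with EDTA, restoring calcium for staining if the target is a cadherin.

The knock-down may also be weak, and fivefold requires over 80% depletion. Give fresh doxycycline, around 1 µg/mL, for four to six days. Test both explanations with a commercial antibody or immune mouse serum, comparing harvest methods and induced versus uninduced cells.

Freeze all 36 now and save their supernatants, which removes your deadline. Then drop the fivefold cutoff and rescreen, ideally on transiently transfected versus mock CHO cells, with a viability dye. Subclone reproducible binders. Some persistently dim clones will recognize only the tag or denatured protein, and an ELISA against an unrelated tagged protein will identify the tag binders.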